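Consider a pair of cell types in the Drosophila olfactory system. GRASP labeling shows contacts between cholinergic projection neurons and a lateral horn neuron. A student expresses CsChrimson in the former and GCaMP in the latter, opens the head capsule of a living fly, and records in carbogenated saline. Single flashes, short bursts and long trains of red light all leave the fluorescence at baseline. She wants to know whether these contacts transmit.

She cannot yet tell, because inhibition in an intact brain can erase the calcium response to every stimulus pattern. She should bathe the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, blocking GABA-A, GABA-B and glutamate-gated chloride receptors. With the drugs present, she repeats the stimulation while imaging the dendrites, and also tries the mixture with 300 µM picrotoxin. Disinhibition releases spontaneous activity, so only stimulus-locked signals absent from identically drugged, retinal-free flies count. Such signals support a functional pathway, whereas continued silence settles nothing.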